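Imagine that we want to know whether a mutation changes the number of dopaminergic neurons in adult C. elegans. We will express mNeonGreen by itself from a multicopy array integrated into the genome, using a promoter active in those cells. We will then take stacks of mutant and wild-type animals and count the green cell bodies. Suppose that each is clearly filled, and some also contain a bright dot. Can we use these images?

Yes, we can. You'll remember that mNeonGreen makes its own foci in some worm neurons, even weakly at single copy, while monomeric EYFP remains diffuse. That matters when you claim that a tagged protein occupies puncta. You would then compare the free tag and seek confirmation with mEYFP or antibody staining. But look at our question. We are counting cells, and making no claim about where anything sits inside them. A filled cell counts once, whatever caused its dot. So we keep the marker, count the cell bodies and compare genotypes.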